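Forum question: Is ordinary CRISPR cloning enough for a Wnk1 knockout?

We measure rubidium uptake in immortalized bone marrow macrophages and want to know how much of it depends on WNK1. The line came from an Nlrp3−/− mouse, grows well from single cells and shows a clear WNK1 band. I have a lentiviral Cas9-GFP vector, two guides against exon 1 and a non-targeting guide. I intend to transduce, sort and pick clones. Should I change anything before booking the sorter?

Best answer: Your plan suits these cells, so book the sorter.

Wnk1 cloning tends to fail in immortalized macrophages that have a working NLRP3 inflammasome. WNK1 responds to falling chloride by activating cotransporters that restore chloride and potassium. Cells without it lose more of these ions, which promotes NLRP3 activation, and they probably die by pyroptosis before forming colonies. Your line comes from an Nlrp3 knockout, so that route is already closed. You have no reason to change parent or arrange conditional deletion.

1. Transduce separate wells with each Wnk1 guide and with the non-targeting guide.
2. Sort GFP-positive cells, one per well, and expand about 30–40 targeted clones along with a few controls.
3. Sequence across the cut site, looking for disruptive changes in every allele.
4. Immunoblot the candidates. WNK1 is large, so run a gradient gel and transfer overnight in the cold. Include parental lysate to show that the transfer worked.
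5. Measure uptake in several confirmed nulls and in control clones from this same parent. Leave heterozygotes out of the knockout group.
6. Check LDH release or propidium iodide entry in your assay buffer, since leaky cells would distort the rubidium signal.

For planning, assume that roughly one clone in five will be null. If the null frequency is p, the chance of finding at least one among n clones is 1 − (1 − p)^n. With p = 0.2 and n = 30, that exceeds 99%, and you would expect about six. The estimate rests on limited evidence and depends on your guides, so replace it with your own frequency after the first screen. If the yield is poor, check editing efficiency first.

WNK1 still influences chloride loss when NLRP3 is missing, so this is a reasonable background for your transport question.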